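Knocking out a gene is supposed to reveal what it does. Remove the one that divides yeast mitochondria, though, and mother cells still keep protein clumps from their buds. Division normally helps, but without it the mitochondria merge into nets that hold the clumps.

Biochemists meet something similar in vinculin, a protein fastened shut at two places. Loosening one fastening leaves it too closed to gather into droplets with its partner. In both cases, an unchanged result conceals a real change.

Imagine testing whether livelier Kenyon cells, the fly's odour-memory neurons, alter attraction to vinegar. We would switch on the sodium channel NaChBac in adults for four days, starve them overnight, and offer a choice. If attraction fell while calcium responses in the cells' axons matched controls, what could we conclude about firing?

We would again be watching only the last link in a chain, which a backup can keep working. Electrical spikes are the threatened route, like division or the loosened fastening. The backup is probably the channel's slow voltage swings, amplified by local adjustments. Declaring firing normal would greatly overrate it.

These neurons, as it happens, regain normal axonal calcium by day four while barely spiking. So put an electrode on the cell body on the day of the choice test, inject increasing one-second currents, and count fast spikes against identically treated controls. Where electrodes are impractical, image the cell bodies, which still reveal the deficit.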